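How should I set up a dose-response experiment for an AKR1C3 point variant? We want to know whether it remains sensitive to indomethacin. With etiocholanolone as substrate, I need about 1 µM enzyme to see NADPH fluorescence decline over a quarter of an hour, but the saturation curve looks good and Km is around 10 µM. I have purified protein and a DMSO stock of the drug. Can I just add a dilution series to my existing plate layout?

Keep the incubation, but stop it and measure the product by GC-MS. With subsaturating substrate and inhibitor present, your small slope gets smaller, and indomethacin also dims NADPH fluorescence. Enzyme-free wells can lose signal faster than reactions, so subtraction can yield negative activities despite your good Km. Recalibrating NADPH at each dose cannot change their sign. Extra enzyme offers little room, since 1 µM may already approach the IC50.

1. Verify that the variant makes only 5β-androstane-3α,17β-diol, and run a pilot time course to find the linear period.
2. Prepare triplicates at pH 7.4 with 1 µM enzyme, 12 µM NADPH and 0.1–100 µM indomethacin. Include DMSO-matched uninhibited controls and enzyme-free blanks containing drug.
3. Warm for three minutes at 37 °C and start with 7 µM etiocholanolone.
4. Stop each reaction with 200 µL cold acetonitrile after the same interval, about 1000 seconds if that is still linear. Store at −20 °C if needed.
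5. Add methyltestosterone as internal standard and spin down the protein. Mix the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether.
6. Dry the extract, then heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
7. Run GC-MS on a nonpolar column, making sure the neighbouring substrate and product peaks separate. Calibrate product/internal-standard area ratios against authentic diol with 1/x weighting, and require a signal-to-noise ratio of at least 10.
8. Confirm that blanks lack diol. Calculate v = [product]/time and activity = 100 × v/v₀, where v₀ is the uninhibited rate.
9. Fit activity = 100/[1 + ([I]/IC50)^h], with h as the slope factor.

Km can differ between readouts, so say which you use for any Ki. The evidence for this approach is limited to one enzyme, substrate and inhibitor. You can check your variant by recording fluorescence and then measuring product from the same wells.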